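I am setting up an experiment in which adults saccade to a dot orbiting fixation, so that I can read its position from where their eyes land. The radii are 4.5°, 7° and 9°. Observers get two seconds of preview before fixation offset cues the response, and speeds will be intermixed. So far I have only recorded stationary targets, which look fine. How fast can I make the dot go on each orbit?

Most people would take the attentional limit of about 2 rev/s and back off to perhaps 1.5. On your largest orbit, that would leave saccades covering under two thirds of the radius, despite the preview.

Work backwards from the gain you need, meaning amplitude over radius. It appears to depend mainly on linear speed v, as 0.39 + 0.56 exp(−0.010v). Gains of 0.90, 0.85 and 0.80 permit about 9, 20 and 31°/s. The decline is smooth, so the choice is a judgement. Taking 20°/s, f = 20/(2πR) gives you 0.71, 0.45 and 0.35 rev/s. For one shared rate, take the lowest.

Next, run a pilot at zero, half, one and two times each ceiling, extinguishing the dot at saccade onset. Leave out any acceptance window around the orbit, as it would discard the very errors you need to see. Refit the curve, allowing for observer differences. The undershoot is better established than its scaling, so check whether radius still matters once linear speed is in the model before fixing your rates.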